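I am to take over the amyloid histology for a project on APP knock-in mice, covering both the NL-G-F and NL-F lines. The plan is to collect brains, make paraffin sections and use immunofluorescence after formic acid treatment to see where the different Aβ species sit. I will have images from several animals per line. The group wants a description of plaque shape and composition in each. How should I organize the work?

The standard route is to put everything in paraformaldehyde (PFA) and describe what lights up, but that would leave me unable to see which features depend on the fixative. NL-G-F plaques have a diffuse halo of Aβ38 and N-terminal Aβ after PFA, yet are compact after Bouin's or Davidson's. In NL-F, plaque Aβ38 shows after Bouin's and not after PFA, although the evidence for that is slim. I could mistake either feature for a simple property of the line.

So each animal must supply its own comparison. Bouin's is my second fixative, as Davidson's isn't established for NL-F Aβ38.

First, I'll perfuse with saline, separate the hemispheres, and immerse one in 4% PFA and one in Bouin's for a day. Dry picric acid is explosive, so I can't leave Bouin's residue to dry.

Second, I'll take both through the same dehydration and embedding and section them at 6 µm.

Third, I'll dewax and apply 98% formic acid for four minutes. I won't swap in citrate autoclaving, which in NL-G-F tissue gives faint Aβ42 after PFA and none detectable after Bouin's.

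Fourth, I'll stain N-terminal Aβ and double-label Aβ38 with Aβ42. Aβ42 will locate plaques in both halves, but alone it would conceal the difference.

Last, I'll compare edges and Aβ38 signal without changing the imaging settings. The effect is known at 4 and 10 months in NL-G-F and at 12 months in NL-F, so at other ages my own pairs will have to tell me.

I can't assume the tidier plaque is the truer one, because nobody knows why the fixatives disagree. Where hemispheres match across animals, I'll keep the existing protocol. Where they don't, I'll label the feature fixative-dependent, compare the lines only within one fixative, and call neither appearance native without independent evidence.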